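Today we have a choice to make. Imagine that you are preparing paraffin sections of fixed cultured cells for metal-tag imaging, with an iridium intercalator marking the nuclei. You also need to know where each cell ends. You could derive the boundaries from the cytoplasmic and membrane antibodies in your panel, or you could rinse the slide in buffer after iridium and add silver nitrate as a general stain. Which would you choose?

Take the boundaries from the antibodies, and keep silver off that slide.

Silver is tempting because its signal is so well separated from iridium's. But separating signals in the detector does nothing to separate substances on the glass. When paraffin sections of epithelial cell pellets get iridium, a Tris-buffered saline wash and five minutes in 10 µM silver nitrate, they develop flakes containing both metals. Your supposed outline now includes things that aren't sample, and the same things turn up in your nuclear channel.

Why? The silver probably precipitates with the intercalator. It is also possible that leftover chloride precipitates silver, which then traps iridium. Leaving silver out works either way.

So here is what you do. First, stain with your antibodies and iridium. Second, pick the cytoplasmic and membrane channels that stained well. Third, scale each one: subtract its 0.5th percentile, divide by the difference between its 99.5th and 0.5th percentiles, and clip to between zero and one. Fourth, average them. Fifth, give that average and the nuclear channel to your segmentation software. If you want an outline of the whole specimen, check that the average covers it.

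What if you really must have silver? Then stain four neighboring sections. One gets iridium alone, one gets silver alone after the buffer, one gets both with buffer between, and one gets both with thorough water washes between. Overlay silver and iridium and look for flakes. If either stain flakes alone, the combination isn't your whole problem. Water is the first fix to try, but believe in it only if the buffer section has flakes and the water section doesn't.

And don't be reassured by silver filling the cells, or by iridium matching histone H3. You get both of those with flakes present. Unless your own controls show a clean combination, choose the antibodies.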